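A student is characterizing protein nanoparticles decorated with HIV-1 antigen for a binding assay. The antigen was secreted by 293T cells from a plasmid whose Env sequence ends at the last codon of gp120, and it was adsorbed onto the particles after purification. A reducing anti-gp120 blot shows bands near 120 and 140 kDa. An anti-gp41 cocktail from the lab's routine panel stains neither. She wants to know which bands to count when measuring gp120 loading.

Discarding the upper band as precursor would underestimate the loading, as the origin of the bands shows.

Full-length Env begins as gp160 and is cut into gp120 and gp41. Any uncut chain can appear near 140 kDa and can go undetected by an anti-gp41 cocktail. With such a construct, a doublet would call for an antibody to the membrane-proximal external region before anyone counted both bands as gp120.

This plasmid, however, encodes no gp41. The cells cannot make gp160, so the blank cocktail blot is expected and another gp41 antibody would add nothing.

What remains is a single polypeptide of roughly 60 kDa carrying many glycans, whose variable processing changes its mobility. The ordinary reading, two gp120 glycoform populations, is appropriate. It follows that total gp120 signal = lower + upper.

She should subtract background from an unsaturated image, add the two intensities, and read the sum against a gp120 dilution series on the same membrane. Dividing that mass by the amount of nanoparticle in the lane gives the approximate loading.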